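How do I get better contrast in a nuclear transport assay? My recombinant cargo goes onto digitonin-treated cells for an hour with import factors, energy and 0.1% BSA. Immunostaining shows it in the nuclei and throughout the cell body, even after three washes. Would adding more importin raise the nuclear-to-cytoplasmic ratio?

First add 0.01% Triton X-100 to the reaction. Your cargo is probably sticking to leftover cytoplasmic structures, which extra importin is unlikely to cure. Trace Triton can reduce this while leaving nuclei able to import. BSA at 1% is a fallback, but your 0.1% may be insufficient. Evidence is limited, so compare both blockers against none.

Check integrity before rejecting detergent for fear of leaks. After the full hour, nuclei should exclude a cargo-sized dextran and, with no staining detergent, anti-PARP antibody. Use 0.25% Triton as the positive staining control.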